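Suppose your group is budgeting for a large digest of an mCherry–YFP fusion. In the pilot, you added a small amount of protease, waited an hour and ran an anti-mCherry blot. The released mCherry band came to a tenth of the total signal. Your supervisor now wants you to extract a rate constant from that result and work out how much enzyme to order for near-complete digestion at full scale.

Your whole order rests on that tenth. Blots can detect free mCherry much less efficiently than its parent, so half the substrate might already be gone, and you would buy several times too much enzyme. First reblot with anti-GFP and compare product over total for the two halves. Then confirm by FRET loss, scaled between undigested and fully digested controls, which avoids transfer altogether. We don't know how widespread this bias is, so check your own system. Only then, assuming first-order kinetics, put the confirmed fraction f into −ln(1 − f)/t.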